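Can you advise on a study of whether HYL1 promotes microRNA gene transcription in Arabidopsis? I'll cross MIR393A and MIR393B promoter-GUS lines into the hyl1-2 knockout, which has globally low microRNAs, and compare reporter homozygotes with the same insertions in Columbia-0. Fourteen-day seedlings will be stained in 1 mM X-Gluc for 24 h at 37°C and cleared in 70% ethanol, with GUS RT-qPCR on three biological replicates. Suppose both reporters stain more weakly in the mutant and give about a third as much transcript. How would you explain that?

Because you are comparing the same homozygous insertions, position and copy number should not explain the difference. The fall in GUS RNA also shows that weaker staining is not simply poorer substrate penetration or translation. That leaves less transcription or faster RNA decay.

I would first consider whether the mutant's disturbed small RNA pathways affect the reporter after transcription. A promoter-GUS transcript without the microRNA hairpin needs no HYL1-dependent processing, and GUS is not a natural microRNA target. Losing microRNA repression would in any case tend to raise a target's abundance. To explain your result, the mutant would have to trigger new silencing of both reporters to a similar degree, which is possible but less likely than reduced promoter activity. Feedback through altered auxin signalling or development is more plausible, but it would still be a transcriptional effect, and would bear on how directly HYL1 acts.

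I would also consider that hyl1-2 is a T-DNA allele, and such insertions can silence other transgenes through shared sequences, particularly the 35S promoter. Your reporters are driven by MIR393 promoters, so silencing would have to spread from shared vector sequence and suppress both insertions comparably. I would take that seriously if staining were patchy, varied greatly among siblings or faded over generations, but nothing you describe points that way.

My explanation would be that the MIR393A and MIR393B promoters are less active without HYL1, giving about a third of the normal reporter RNA. That supports a positive role for HYL1 in transcription of these genes, in addition to its role in processing. It does not yet establish direct action or an effect on all microRNA genes. Pol II occupancy or nascent RNA at the endogenous loci would be the best next measurement, since steady-state pri-miR393 may rise in the mutant as unprocessed precursor accumulates, even while transcription falls.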